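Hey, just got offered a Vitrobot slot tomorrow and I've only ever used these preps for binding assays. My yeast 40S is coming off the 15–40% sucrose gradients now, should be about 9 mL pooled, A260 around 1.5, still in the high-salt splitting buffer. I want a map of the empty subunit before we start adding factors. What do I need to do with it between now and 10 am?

Get the high salt out and the sucrose down today, concentrate it, and keep it on ice overnight. You have about 13.5 A260 units, roughly 700–800 pmol, which is plenty.

Use cold 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate and 2 mM DTT. Sucrose costs contrast, but free subunits can clump or lose peripheral order without it. Yeast 40S may not need it, so I'd process half in plain buffer and half in buffer with 12% sucrose.

Dilute each half about threefold, then concentrate in a rinsed 100 kDa centrifugal filter at around 3,000 g, mixing every five minutes. Do two or three further tenfold exchanges, finishing at about 0.25 mL each (A260 around 20). If the filter is painfully slow, concentrate once and use a desalting column in the matching buffer. Keep 100 µL of each for tomorrow, snap-freeze the rest, and check the 18S on a gel if there's time.

Confirm today that there are grids, ethane, nitrogen, grid boxes and someone to help you plunge.

At about 9, warm the samples for five minutes at 30 °C, spin cold at 20,000 g for 10 minutes, and remeasure. Aim for an A260 of about 2 (100 nM) on thin continuous carbon, or 6–10 for open holes. Dilute the sucrose stock tenfold into plain buffer just before plunging, giving 1.2%, and compare the two halves on carbon. Apply 3 µL to freshly glow-discharged grids at 4 °C and 100% humidity, wait 30 seconds if using carbon, and bracket blots from 2 to 5 seconds. Freeze the plain half on open holes too, since 40S often adopts preferred orientations.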